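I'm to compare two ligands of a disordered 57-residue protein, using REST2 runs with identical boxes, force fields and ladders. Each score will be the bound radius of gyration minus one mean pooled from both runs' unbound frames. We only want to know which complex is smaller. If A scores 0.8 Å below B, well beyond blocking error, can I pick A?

The reference consists of frames that binding passed over, which makes me wary. Leftovers from a selective process can misrepresent the untouched population. For disordered proteins they can be about 1 Å too expanded, probably because ligands capture compact shapes, and so suggest compaction that isn't there.

That could happen in these runs. To change my answer, though, the error would have to enter the two scores unequally. I subtract the same pooled number from both, so it cancels exactly, leaving A's bound mean minus B's.

Yes, then, I could pick A. I'll keep the planned runs, take the difference between the scores, combine the two bound-state blocking errors in quadrature, and report that the protein is smaller with A bound than with B in this force field.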